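A circadian biologist would naturally expect a luminous reporter simply to watch the clock. However, extra CRY1 protein slows mouse brain rhythms less when its partner PER2 carries luciferase. The fusion possibly changes their interaction, although the mouse lines may differ in other ways.

Similarly, a probe that crosslinks to a small molecule's RNA targets can collect so much unrelated RNA, when its capture tag is built in, that the target is obscured. The tag or linker is probably sticky. In both cases, a detection aid seems to change molecular encounters.

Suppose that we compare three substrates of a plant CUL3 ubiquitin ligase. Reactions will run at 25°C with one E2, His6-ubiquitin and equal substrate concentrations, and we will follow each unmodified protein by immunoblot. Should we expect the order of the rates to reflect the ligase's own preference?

Here too, an attachment sits on a participant, where it could make or break contacts.

| Carrier | Attachment | Possible error |
|---|---|---|
| PER2 | Luciferase | Response underestimated |
| Probe | Capture tag | Target hidden |
| Ubiquitin | His6 | Substrate ranked too low |

With a related ligase, SCF, His6-ubiquitin can markedly suppress one substrate's modification and spare another's. For CUL3 this is only a suspicion, and we can't predict which protein, if any, would suffer. Obtain the ranking with untagged ubiquitin. To settle whether the tag matters, run both forms at equal concentrations on all three substrates with the same E2. Selective improvement without the tag would show that the tagged comparison was biased.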